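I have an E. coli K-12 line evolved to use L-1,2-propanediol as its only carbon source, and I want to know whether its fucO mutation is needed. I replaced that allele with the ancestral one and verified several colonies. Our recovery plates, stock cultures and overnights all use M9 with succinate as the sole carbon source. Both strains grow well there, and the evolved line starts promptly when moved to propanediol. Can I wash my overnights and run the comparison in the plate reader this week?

The usual approach is to grow both strains in a permissive medium, wash them and transfer them to the test substrate, and its flaw appears when that permissive medium already contains the test substrate. New mutants able to use it can then multiply before the assay and make a required allele look unnecessary. Your cells see only succinate from recovery through the overnight, so there is no propanediol to reward such mutants. Go ahead with your usual medium.

1. Start about eight overnights in M9 succinate, each from a different verified colony, so that the replicates are independent. Grow the evolved parent alongside them.
2. Wash the cells three times in carbon-free M9, pelleting at 6,000 × g for three minutes. This keeps leftover succinate from supporting growth in the assay.
3. Inoculate at OD600 0.01 into M9 with propanediol at the concentration used during evolution. Include uninoculated blanks.
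4. Put each washed culture into wells supplemented with succinate as well, to show that the inoculum is alive.
5. Record growth for at least five days, limiting evaporation, and plot every culture separately.
6. If a reverted culture grows on propanediol alone, sequence its entire fucO gene. If that is unchanged, retest isolates and sequence their genomes, since mutations can still arise during the assay itself.

Read the curves in the ordinary way. If the parent grows consistently while the reverted cultures grow only in the supplemented wells, the result supports a requirement for the mutation in this background. If the reverted cultures all grow alike and carry no new mutations, the allele is dispensable for growth, although a lower rate would show that it still contributes. You already know that succinate supports both strains and preserves the parent's phenotype, so there is no need to screen other overnight media.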